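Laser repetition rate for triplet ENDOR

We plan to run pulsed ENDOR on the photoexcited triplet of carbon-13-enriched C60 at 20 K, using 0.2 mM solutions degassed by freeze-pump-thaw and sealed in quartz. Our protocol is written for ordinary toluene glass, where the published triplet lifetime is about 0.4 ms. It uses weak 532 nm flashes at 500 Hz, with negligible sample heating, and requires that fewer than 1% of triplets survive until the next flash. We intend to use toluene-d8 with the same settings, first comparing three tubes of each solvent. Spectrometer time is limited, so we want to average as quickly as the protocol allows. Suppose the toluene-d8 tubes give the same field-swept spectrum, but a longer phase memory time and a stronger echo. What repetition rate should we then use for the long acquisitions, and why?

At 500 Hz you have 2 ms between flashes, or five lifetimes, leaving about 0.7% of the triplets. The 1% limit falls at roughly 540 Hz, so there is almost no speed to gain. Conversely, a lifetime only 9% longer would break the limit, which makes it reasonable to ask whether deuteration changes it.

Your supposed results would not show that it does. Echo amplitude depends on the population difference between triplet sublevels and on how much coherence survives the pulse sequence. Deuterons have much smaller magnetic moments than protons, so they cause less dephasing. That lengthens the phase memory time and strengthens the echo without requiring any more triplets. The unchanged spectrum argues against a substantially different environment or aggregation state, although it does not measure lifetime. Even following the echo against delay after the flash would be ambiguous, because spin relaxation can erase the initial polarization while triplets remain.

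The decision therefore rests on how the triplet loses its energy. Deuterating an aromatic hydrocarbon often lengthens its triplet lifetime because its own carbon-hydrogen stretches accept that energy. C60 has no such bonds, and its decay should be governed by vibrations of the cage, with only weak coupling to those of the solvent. Could even that weak coupling matter? Decay rates add, so it depends on what the solvent route competes with. If your triplet lived for hundreds of milliseconds, its total decay rate would be only a few per second, and removing a small solvent contribution could lengthen its life noticeably, even with no hydrogens on the molecule.

Your lifetime of 0.4 ms, however, corresponds to 2,500 per second. To break the 1% limit, deuteration would have to remove about 200 per second. Many aromatic triplets live for a second or more in ordinary protonated glasses, which would be impossible if such solvents typically drained them at anything like that rate. Even a generous allowance of 10 per second would change your lifetime by only 0.4%, leaving survival at about 0.7%.

Keep 500 Hz for the long acquisitions in the deuterated solvent. Your time saving will come from the stronger echo, which needs fewer shots to reach the same signal to noise.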